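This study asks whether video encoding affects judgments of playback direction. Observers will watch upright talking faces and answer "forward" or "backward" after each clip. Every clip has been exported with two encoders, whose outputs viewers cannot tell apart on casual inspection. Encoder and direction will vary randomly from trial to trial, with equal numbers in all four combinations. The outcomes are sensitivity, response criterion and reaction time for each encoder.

Trial order needs special handling when a second manipulation makes a clip look conspicuously normal or abnormal. Mixing upright and inverted faces, for example, can create criterion and speed differences, apparently because orientation suggests an answer and switching is disruptive. Counterbalanced blocks are advisable in that case. Here, every face is upright and the encodings look alike, so there is no obvious switch and no natural pairing of an encoder with "forward". We will retain the fully randomized sequence.

For each observer and encoder, we will obtain H and F, the proportions of "forward" answers to forward and reversed clips. We will add 0.5 to each response count to avoid proportions of zero or one. Sensitivity will be d′ = z(H) − z(F), and criterion will be c = −[z(H) + z(F)]/2, where z is the standard normal quantile function.

Paired comparisons will estimate encoder differences in d′, c and mean log reaction time, with confidence intervals. Each criterion will also be tested against zero. Reliable differences between conditions will be interpreted as effects of encoding.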